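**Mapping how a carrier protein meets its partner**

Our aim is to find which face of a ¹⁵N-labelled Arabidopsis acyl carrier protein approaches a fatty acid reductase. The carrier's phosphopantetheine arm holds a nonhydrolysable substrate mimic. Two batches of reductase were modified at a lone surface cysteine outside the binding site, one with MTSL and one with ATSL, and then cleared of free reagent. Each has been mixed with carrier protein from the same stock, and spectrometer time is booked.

1. Establish where the tag sits, since this guides the choice of control. ATSL attached to a phosphopantetheine arm can hold it in two slowly exchanging states and split key signals, making ascorbate-reduced MTSL preferable. Here the tags are on the reductase surface, and the arm bears identical cargo in both tubes. Proceed with ATSL.
2. Equalise the protein concentrations and solution conditions. The bound fraction affects linewidths, so a mismatch could masquerade as a paramagnetic effect.
3. Compare the control HSQC with that of an untagged mixture. This routine check shows whether modifying the enzyme has disturbed binding.
4. Collect the carrier's amide proton decay curves for each mixture. Try delays of about 0, 8, 16 and 24 ms, shortening them if the complex relaxes too quickly to fit.
5. Subtract each R₂ in the ATSL mixture from its MTSL counterpart. This removes ordinary relaxation and leaves the enhancement, Γ₂.
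6. Display the values on the carrier's structure. A cluster of large enhancements identifies a surface that approaches the tag, at least transiently.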